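A hasty reader, seeing that disease genes have unusual network connections, would credit the disease. Yet those genes concentrate in certain biological functions, which have unusual connections anyway. Controls drawn from the same functions reveal how much of the difference remains.

A microscopist can likewise overestimate a film's thickness with a scanning pipette, whose hovering distance depends on surface charge. Averaging scans at opposite voltages looks like a cure but retains the error. In each case, something besides the intended property contributes to the number.

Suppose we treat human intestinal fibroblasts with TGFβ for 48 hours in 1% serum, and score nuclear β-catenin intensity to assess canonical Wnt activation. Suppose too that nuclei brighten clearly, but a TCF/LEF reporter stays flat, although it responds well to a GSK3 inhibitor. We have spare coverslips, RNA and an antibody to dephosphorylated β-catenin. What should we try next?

The staining result also admits a second contributor, the amount of β-catenin in the entire cell, which corresponds to gene function or surface charge. More protein means brighter nuclei, so we might blame a sound reporter and claim activation. Switching antibodies would resemble reversing the voltage, giving another measurement with the same weakness.

TGFβ can raise a fibroblast's β-catenin throughout, including the nuclear and dephosphorylated "active" pools, without inducing canonical transcription. This is not seen in every laboratory, so it needs checking here. The parallels call for matched controls or surfaces, but we can use each cell's own cytoplasm.

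Stain the spare coverslips with DAPI, a whole-cell marker and total β-catenin antibody. Subtract secondary-only backgrounds, divide nuclear by cytoplasmic mean per cell, and compare with vehicle by experiment. Add APC knockdown, which raises this ratio, whereas TGFβ can slightly reduce it. If spreading changes, repeat with a perinuclear ring. If both compartments brighten without a higher ratio, report accumulation without nuclear enrichment, and use the RNA to check that AXIN2 is also uninduced.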